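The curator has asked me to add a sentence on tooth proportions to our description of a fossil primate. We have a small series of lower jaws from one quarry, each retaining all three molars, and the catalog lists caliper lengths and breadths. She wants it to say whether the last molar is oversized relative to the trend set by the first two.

A quick "oversized" based on length could misdescribe a long, narrow tooth whose area falls below expectation. Neither measure has a proven claim to priority, so I will use both on the same jaws.

I will compute D = (M3 − 2M2 + M1)/M1 from lengths, then from length times breadth, and bootstrap each mean's 95% interval. Positive values mean above expectation. My sentence will give each measure's direction, with an unqualified verdict only if both intervals clear zero on the same side. Evidence for such reversals is thin, so I must check rather than presume one.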